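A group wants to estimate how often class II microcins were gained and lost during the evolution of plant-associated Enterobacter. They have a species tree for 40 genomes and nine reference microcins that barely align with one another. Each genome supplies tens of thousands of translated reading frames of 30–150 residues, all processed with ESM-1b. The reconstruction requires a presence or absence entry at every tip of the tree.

Begin with what the model produces. A peptide of L residues yields vectors h₁, …, h_L, whose mean, x = (1/L)Σhⱼ, has both a direction and a length. For a query q separated from x by angle θ,

‖q − x‖² = (‖q‖ − ‖x‖)² + 2‖q‖‖x‖(1 − cos θ).

Ordinary cosine ranking uses only θ. An unrelated frame pointing the right way can thus outrank a true relative, whatever its length as a vector, and whole genomes offer many such competitors. This is a plausible, untested explanation for why cosine can fail with every query. On the tree, those misses would look like gene losses.

Setting both lengths to one reduces the expression to 2(1 − cos θ), so normalizing simply restores the cosine order. Keep the means unscaled and rank upward by Euclidean distance, or by Manhattan distance, Σ|qᵢ − xᵢ|, which performs similarly.

The algebra guarantees no advantage, and laboratories' findings are mixed. Before entering any absence, verify that the references recover one another in the top five against a complete genome, excluding self-matches.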